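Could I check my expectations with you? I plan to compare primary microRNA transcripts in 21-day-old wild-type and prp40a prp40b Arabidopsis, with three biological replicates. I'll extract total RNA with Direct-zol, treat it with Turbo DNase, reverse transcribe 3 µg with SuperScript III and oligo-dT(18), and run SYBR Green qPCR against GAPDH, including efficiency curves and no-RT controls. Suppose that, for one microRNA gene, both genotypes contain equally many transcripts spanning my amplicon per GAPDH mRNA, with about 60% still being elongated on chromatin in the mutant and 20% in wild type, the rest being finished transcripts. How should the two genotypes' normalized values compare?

Equal transcript numbers would give equal values if reverse transcription sampled both genotypes equally well, so I'm thinking about which molecules become cDNA. Direct-zol should recover nascent as well as finished RNA, but oligo-dT needs a poly(A) tail, and a transcript that is still being elongated doesn't have one yet. Your qPCR will therefore mostly count finished transcripts.

That wouldn't matter if the genotypes had the same finished fraction, but they differ a lot. Of every 100 transcripts spanning your amplicon, about 80 can be primed in wild type and only 40 in the mutant, assuming the finished ones are polyadenylated. GAPDH mRNA is primed normally in both, so normalization leaves that difference intact. Priming at internal A-rich stretches could recover some nascent RNA and narrow the gap, but I wouldn't count on it closing. Your efficiency curves and no-RT controls would look fine throughout.

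To measure all transcripts spanning the amplicon, reverse transcribe the same RNA with random hexamers, or with gene-specific primers for the target and GAPDH. That should give a ratio near one, and running oligo-dT alongside would reveal the shift in the polyadenylated fraction.

With the protocol as written, expect the mutant to read roughly half the wild-type value, or about one cycle later after normalization, even though total abundance is identical.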